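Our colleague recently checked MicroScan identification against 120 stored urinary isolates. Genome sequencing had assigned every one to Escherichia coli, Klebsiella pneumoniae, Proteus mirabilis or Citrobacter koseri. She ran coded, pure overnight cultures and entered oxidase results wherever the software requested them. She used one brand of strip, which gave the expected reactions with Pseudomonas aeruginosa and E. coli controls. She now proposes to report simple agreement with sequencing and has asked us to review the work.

One brand of oxidase strip with only the standard controls deserves a second look when a collection may contain Stenotrophomonas maltophilia. That organism can test positive with one product and negative with another, and the entry can by itself send MicroScan to a different non-fermenter. Such a collection calls for verifying the product on several isolates of that species and confirming suspect positives with another manufacturer's test.

Her collection consists entirely of four sequenced species of Enterobacterales. All four are plainly oxidase negative, and the product-dependent problem has not been reported for them. Her two controls are adequate, and a second product is unnecessary. She should finish the analysis as she intended.

1. She should confirm that panel and strip quality control was acceptable on the testing dates, and that the purity plates showed single organisms.
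2. She should apply the probability cutoff chosen before testing, such as 85%, and classify each first result as correct, incorrect or low probability.
3. She should divide the number of correct, accepted identifications by 120 and attach a confidence interval. Counts for each species should appear alongside, since a common species can mask poor performance on a rarer one.
4. For each mismatch, she should check the label, culture purity, inoculum, incubation time and any doubtful wells, then repeat the panel under the laboratory's normal discrepancy rule.
5. She should present the initial agreement as the main result and show the repeats separately. Replacing first results with successful repeats would flatter the system.
6. She should list the panel type, software version, reagent brands and lots, and state which species were tested. Her conclusion covers those four species and makes no claim about non-fermenters.

The design suits the question. Her oxidase entries can stand as recorded, and agreement with sequencing is the right figure to report.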